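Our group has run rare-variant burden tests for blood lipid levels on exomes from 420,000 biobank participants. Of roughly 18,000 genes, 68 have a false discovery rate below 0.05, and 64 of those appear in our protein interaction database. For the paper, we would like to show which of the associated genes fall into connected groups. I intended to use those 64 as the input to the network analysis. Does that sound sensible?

Yes, keep your cutoff. It causes trouble when an underpowered study yields only a handful of discoveries. A network tool such as HotNet2 mostly filters the genes supplied, so in that case you would relax to FDR < 0.5 and take at least the top 20. You already have 64 significant genes in the network, which is ample, and those are the genes you want grouped. Give each a starting score of −log p, set the others to zero, and run HotNet2 normally, reporting the groups at all four edge thresholds.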